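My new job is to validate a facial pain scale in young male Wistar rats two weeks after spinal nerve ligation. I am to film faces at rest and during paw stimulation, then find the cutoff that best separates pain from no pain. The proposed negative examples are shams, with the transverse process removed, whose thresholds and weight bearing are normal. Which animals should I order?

Normal thresholds and weight bearing can coexist with operated-side mechanical hyperalgesia in exactly these shams at two weeks. I don't know whether that shows in the face, but if it does, I would be penalising the scale for correct answers. Since labs disagree about the effect, I need our own comparison with age-matched naive rats.

At baseline and day 14, I'll work upward through filaments from 0.008 to 100 g, touching the sole five times with each, at least 5 s apart. A colleague will grade coded clips with the backs obscured: 0 for no reaction, 1 for slight contraction alone, 2 for withdrawal, 3 for shifting away, and 4 for licking or biting.

Each rat's result will be its signed change in area under the mean score-force curve, counting only what exceeds both preoperative threshold force and a score of 1.2. Shams pass if ligated rats score high and the sham-minus-naive interval stays wholly under a limit drawn from naive repeatability.

I'll order naive rats as my negative examples and analyse shams separately.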